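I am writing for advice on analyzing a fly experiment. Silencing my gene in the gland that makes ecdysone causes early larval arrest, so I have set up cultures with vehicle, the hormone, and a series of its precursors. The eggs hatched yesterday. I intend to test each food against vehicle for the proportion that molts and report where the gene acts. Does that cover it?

That analysis could report a cholesterol supply defect where none exists. With the whole pathway running weakly, early precursors can still get most larvae to L2.

Let the cultures run until just before controls pupariate, and record the highest instar. Using L3 fractions, divide each precursor's improvement over vehicle by ecdysone's, after checking that ecdysone rescues well. Suspect supply if cholesterol approaches one and supports complete development. A sudden increase to one brackets the last limiting reaction. A gradual increase suggests widespread enzyme reduction, pending expression measurements in dissected glands.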